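Zebrafish larvae can receive fresh flavopiridol, a kinase inhibitor, every day and still regain the phosphorylation that it initially suppresses, possibly by making more kinase. Genes that fall early can later rise, so a late sample misrepresents what inhibition does.

Young female fruit flies kept in cold, short days rarely carry yolk at three weeks. Later it returns without any warming, probably because ovarian arrest weakens. In both animals, the treatment continues while the response slips away.

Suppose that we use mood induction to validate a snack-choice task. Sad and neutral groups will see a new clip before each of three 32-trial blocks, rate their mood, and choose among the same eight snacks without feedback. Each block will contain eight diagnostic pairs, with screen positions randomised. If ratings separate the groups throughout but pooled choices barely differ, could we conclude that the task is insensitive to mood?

This design treats a third exposure as equivalent to a first, although responses often wane under continued treatment. The clips correspond to the daily drug or the cold, and choices to phosphorylation or arrest. No common mechanism is implied, but two thirds of the diagnostic pairs come late, so we could discard a sensitive task.

Repeated clips can keep shifting ratings while their effect on choices shrinks sharply, for unknown reasons. An even spread may lose a third to a half of that effect. Unlike the flies, which need weeks to reach their deepest arrest, participants should be tested early. Before judging the task:

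1. Move all 24 diagnostic pairs into the first block, keeping only necessary fillers there.
2. Preregister the first-block group contrast as the primary test.
3. If pairs must span blocks, counterbalance them and fit a mixed-effects logistic regression with group, block and their interaction, coding the first block as zero.
4. Judge persistence from choices plotted by block, whatever the ratings show.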